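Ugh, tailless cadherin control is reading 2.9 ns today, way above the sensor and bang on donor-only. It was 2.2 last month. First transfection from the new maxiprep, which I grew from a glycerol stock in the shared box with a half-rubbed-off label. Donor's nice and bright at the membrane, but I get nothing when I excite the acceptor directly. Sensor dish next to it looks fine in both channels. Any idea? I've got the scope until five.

My bet is that you grew the wrong glycerol stock and have maxiprepped a donor-only cadherin construct. A donor-only lifetime and no directly excited acceptor both point to a missing fluorophore, and the healthy sensor dish clears the microscope. Less likely, it is the right stock but you grew a clone that lost the acceptor, either through a mutation or by recombination if the two fluorescent proteins have similar sequences. Either way, this dish can't serve as your zero-force control.

Take five minutes to image it alongside the sensor and untransfected cells at identical acceptor settings, using fresh fields. If it matches the untransfected cells, save those images and move on. Spend the rest of the session on the sensor, plus donor-only if you have it, and record your usual instrument response or lifetime standard. Comparisons between sensor conditions today are still good. Last month's 2.2 ns is a useful guide, but I wouldn't normalise today's data to it.

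If anyone has a spare dish transfected with the old tailless prep, borrow it. Otherwise, transfect this afternoon with whatever remains of last month's DNA, alongside the sensor and donor-only, and book a slot in 24 to 48 hours.

Send the new maxiprep for whole-plasmid sequencing, which will distinguish a mix-up from a deletion or point mutation. For an answer today, digest about 500 ng each of old and new DNA with enzymes that cut either side of the module. A missing fluorescent protein makes that fragment about 700 bp shorter, although a normal pattern won't exclude a point mutation.

To replace it, retransform the old prep, since even a rinse of the empty tube usually gives colonies. If that's gone, request it again from the source. Use a strain such as NEB Stable at 30 °C if you find recombination, and sequence a single clone before scaling up. Flag the suspect tube too, before someone else grows it.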